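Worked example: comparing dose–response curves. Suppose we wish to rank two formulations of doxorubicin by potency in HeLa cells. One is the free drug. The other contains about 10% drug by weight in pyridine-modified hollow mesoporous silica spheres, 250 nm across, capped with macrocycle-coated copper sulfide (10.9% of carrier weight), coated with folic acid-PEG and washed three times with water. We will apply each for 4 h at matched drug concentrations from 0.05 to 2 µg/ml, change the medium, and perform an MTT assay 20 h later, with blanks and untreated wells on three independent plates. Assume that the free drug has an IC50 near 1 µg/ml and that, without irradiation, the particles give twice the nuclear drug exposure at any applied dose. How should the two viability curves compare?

I start with what MTT measures, which is the reducing activity of the cells left in each well. Doxorubicin lowers that through growth arrest and death, largely according to nuclear exposure. With identical timing, particles at a given dose should therefore behave like twice that dose of free drug.

Could carrier toxicity supply the same signal? At 10% loading, 0.5 µg/ml of drug brings about 4.5 µg/ml of carrier, including roughly 0.5 µg/ml of copper sulfide caps. Even the top dose brings only about 18 and 2 µg/ml. PEG-coated silica and poorly soluble copper sulfide generally need considerably higher concentrations to do substantial harm, especially with a four-hour application and no irradiation. If there were no delivery advantage, I would expect nearly overlapping curves, with empty carrier staying close to untreated viability.

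I also consider optical interference, since copper sulfide absorbs light and silica scatters it. These amounts are small, however, and the medium change removes most extracellular material. What remains should contribute very little beside the formazan signal, far too little to create or hide a twofold shift. Incomplete release from the capped pores needs no further allowance, because the assumption already specifies nuclear exposure.

I expect curves of similar shape on a logarithmic dose axis, with the particle curve shifted about twofold to the left, giving an IC50 near 0.5 µg/ml against 1 µg/ml. Both lie within the tested range. The curves should be close at the lowest doses and clearly separated around their midpoints, ranking the particles as about twice as potent per applied dose.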